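A plant with an insertion in both copies of a gene should give no wild-type PCR band. In polyploids, that band can appear anyway, because the primers copy an equally long stretch of a related locus. The plant is then recorded as retaining an intact copy.

Similarly, a DNA repair assay may count restriction fragments as proof that a mismatch was corrected. Unrepaired molecules can fall into matching pieces when the restriction enzyme nicks one strand and a repair nuclease nicks the other. In both assays, length conceals a second origin.

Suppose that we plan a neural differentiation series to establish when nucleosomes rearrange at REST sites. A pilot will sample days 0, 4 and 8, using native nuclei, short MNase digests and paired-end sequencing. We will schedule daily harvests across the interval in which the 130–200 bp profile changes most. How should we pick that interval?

The schedule depends on a size class that, like those bands, accepts anything long enough. Bound REST sites can produce central fragments of about 122–137 bp, probably protected by the REST complex. This signal can collapse while flanking arrays persist, so we might spend our harvests following factor departure. Sequence exposes the false plant band, but cannot help here, because either particle could protect the same DNA. Findings are inconsistent between laboratories, so test the pilot before scheduling.

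1. Plot fragment length against midpoint distance from the motif for the most strongly bound day.
2. Profile flanking nucleosomes at 162–188 bp, keeping the minimum above any central cluster. Exclude 138–161 bp, including the canonical 147 bp.
3. Follow 122–137 bp separately, using identical windows on comparably digested samples.
4. Before interpreting that central signal, run REST ChIP for each day and H3 ChIP after light and heavier digestion.
5. Place the daily harvests where the long-fragment profile changes, if it does.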